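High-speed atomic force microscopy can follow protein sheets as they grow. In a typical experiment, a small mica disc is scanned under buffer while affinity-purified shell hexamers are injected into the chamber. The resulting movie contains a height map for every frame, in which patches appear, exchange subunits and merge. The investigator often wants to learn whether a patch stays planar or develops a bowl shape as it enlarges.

A height map records the shape a sheet adopts under the forces holding it to its support. Direct adhesion can flatten a weak assembly, however quickly it is scanned. A short, flexible cationic tag appears to suspend the sheet just above the negatively charged mica, allowing it to bend. Retaining that tag is therefore the main decision. Removing it can prevent adsorption, and the customary remedy of magnesium plus more protein may produce an entire movie of misleadingly planar patches.

First, preserve the histidine tag together with its linker and any protease site. Locate it on the structure, because that face will probably point downward.

Second, fill the chamber with pH 6.5 buffer containing no divalent cations. Histidines become more positive below pH 7, which promotes binding. Use MES or phosphate for carboxysome proteins, and adjust monovalent salt as needed.

Third, introduce roughly 50–100 ng, adding it gradually because chambers differ and coverage can rise abruptly. Keep some mica exposed as a reference. If nothing lands, reduce the pH by 0.5 or inject a little more protein before resorting to magnesium.

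Fourth, follow assembly for tens of minutes, up to about an hour. Do not fix with glutaraldehyde, which can break up sheets, or average frames minutes apart, since patches rearrange.

Fifth, subtract the structural thickness from the layer height. A remainder near one nanometer suggests tethering. Draw a profile through each patch and compute slope = arctan(rim rise / horizontal distance). Relief much smaller than one protein thickness argues against a second layer, while bending in solitary islands argues against crowding.

Finally, where samples permit, try a different linker or a short lysine tag, and see whether a similarly tagged relative stays flat. These controls matter because the evidence is confined to one family and does not separate the effects of tag, magnesium and loading. Some tethered proteins remain planar, curved patches may not resolve into subunits, and bending on mica does not establish bending in cells.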